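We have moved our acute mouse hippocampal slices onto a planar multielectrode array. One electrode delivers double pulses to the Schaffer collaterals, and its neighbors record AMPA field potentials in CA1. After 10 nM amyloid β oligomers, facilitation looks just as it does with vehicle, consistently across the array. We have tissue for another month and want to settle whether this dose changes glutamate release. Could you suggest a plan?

Spend the month chiefly on FM1-43 unloading or pHluorin imaging, comparing oligomers with vehicle at your present dose and timing. Every electrode on the array sees release through postsynaptic receptors, so all could share one bias. Unchanged facilitation cannot rule out an effect. Release can increase at 10–20 nM and decline at higher doses, such as 400 nM.

One possible bias is that oligomers desensitize resting receptors, leaving less desensitization for the first pulse to cause. This would lift the paired-pulse ratio (PPR) and obscure increased release. The evidence is thin and unreplicated, and laboratories dispute whether desensitization normally reduces PPR. Check it in your slices with this supporting series.

1. Apply 100 µM cyclothiazide to both groups, with identical solvent and exposure times. Follow other slices equally long without it, so you can separate its action from drift.
2. Let responses settle for at least 10 minutes. They may grow, so inspect them for population spikes.
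3. Take baseline pairs at several spacings, including 25 and 50 ms.
4. Add oligomers or vehicle with cyclothiazide still present, and record again after 30 minutes.
5. Compute PPR as mean second slope divided by mean first slope, and compare its change between groups. A lower PPR with a bigger first response points to more release, and the opposite pattern points to less.
6. In fresh slices, give oligomers or vehicle first and cyclothiazide afterward. Estimate the bias as ΔPPR(vehicle) − ΔPPR(oligomers), where Δ is the change cyclothiazide causes, and test that interaction directly. Masking predicts a positive value, with PPR rising and responses growing slightly in controls, but little PPR change and more growth after oligomers. Without a rise in control PPR, the explanation is unsupported.

Cyclothiazide also affects release and inhibition. Should the array and the microscope disagree, give the microscope more weight.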